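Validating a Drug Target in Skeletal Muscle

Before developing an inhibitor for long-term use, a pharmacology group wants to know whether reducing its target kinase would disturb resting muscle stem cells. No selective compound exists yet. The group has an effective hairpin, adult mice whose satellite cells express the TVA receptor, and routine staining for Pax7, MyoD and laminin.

The cells must start at rest, which rules out injuring muscle to improve gene delivery. Although RCAS prefers dividing cells, three consecutive daily tail-vein injections of concentrated mCherry-shRNA vector can label enough satellite cells in intact muscle. Fix the tissue three weeks later. Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD, together with more labeled fibers per labeled single cell, signals lost quiescence among transduced cells. Success varies between laboratories, so measure labeling efficiency in a pilot first.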